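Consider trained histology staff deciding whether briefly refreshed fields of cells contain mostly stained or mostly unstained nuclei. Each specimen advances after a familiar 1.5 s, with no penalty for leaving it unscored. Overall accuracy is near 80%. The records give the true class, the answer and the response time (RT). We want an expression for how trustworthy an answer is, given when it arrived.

Let net evidence start at zero and accumulate with drift v and noise variance σ² until it reaches +B(t) or −B(t). Every path ending at the correct bound has a mirror image ending in error, and their likelihood ratio is exp(2vB(t)/σ²). Hence

logit p(t) = 2vB(t)/σ².

If the advance merely cuts trials off, B is constant. Variation in v makes slow answers worse, but accuracy flattens above chance. Variation sufficient to approach chance leaves many specimens unscored.

Now let observers relax their standard as the advance nears, which can happen without any penalty. As B shrinks toward zero, almost every path meets a bound, making omissions rare. Meanwhile, p slides toward one half for any v, so easy and hard specimens converge.

Approximating that decline linearly, with a rising segment for premature guesses, gives

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), with b1 ≥ 0.

Fit each observer, selecting a by least-squares grid search, and evaluate at 1.5 s. Averaging slow trials would include higher bounds and inflate the endpoint.

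Support for shrinking bounds comes from motion judgments and is mixed. Check for rare omissions and a smooth RT tail, and confirm that constant-B simulations do not also extrapolate to chance.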